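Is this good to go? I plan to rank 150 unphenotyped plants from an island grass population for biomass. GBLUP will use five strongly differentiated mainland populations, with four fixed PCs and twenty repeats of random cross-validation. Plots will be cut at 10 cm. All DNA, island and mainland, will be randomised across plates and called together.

Best answer: Most people would ask about genotyping batches, but randomised plates and joint calling take care of that. I'm more interested in your use of fixed slopes beyond the material that estimates them. Nothing pulls such slopes toward zero when support is weak, so small accidents in training can become large errors elsewhere.

If island plants vary along a PC that is nearly constant on the mainland, noise could decide your top picks. That's probably why PCs, usually uneventful, sometimes do serious harm within an unseen population. Twenty repeats won't expose it, since each trains on every population it tests.

Use just an intercept and the genomic term, with island and mainland plants in one relationship matrix. Skip a population factor as well, because it often loses accuracy. People's results do conflict, so verify this: predict each mainland population from the other four and compare within-population correlations. Check the biggest drop as well as the average, and bring the PCs back only if they reliably help.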